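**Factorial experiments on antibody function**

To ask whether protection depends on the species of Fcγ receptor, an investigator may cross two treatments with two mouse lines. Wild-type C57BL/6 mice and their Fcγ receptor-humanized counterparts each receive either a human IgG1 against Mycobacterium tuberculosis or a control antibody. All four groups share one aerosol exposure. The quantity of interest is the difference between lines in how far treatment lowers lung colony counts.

Convention would harvest every group at two weeks, but the baselines may then be unequal. Untreated humanized mice can carry fewer bacteria at that stage, reaching wild-type levels by about week four. Having less room for a measurable decline can masquerade as weaker receptor function.

Instead, dose all groups on days −1 and 10 and harvest near day 21, ahead of the anti-human IgG response expected at four to five weeks. Because this timing is not a proven optimum, compare the two control groups before interpreting any interaction.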